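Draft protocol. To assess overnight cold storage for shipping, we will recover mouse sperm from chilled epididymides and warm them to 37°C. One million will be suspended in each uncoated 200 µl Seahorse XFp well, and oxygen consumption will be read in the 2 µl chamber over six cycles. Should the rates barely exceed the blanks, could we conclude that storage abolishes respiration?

Comments. This draft infers inactivity from a reading that covers very little of the sample. With dispersed material, a weak response may simply mean that too little lay within the detection volume. Your chamber would contain only 10,000 sperm, so even fresh cells could look inactive, and you might reject a sound shipping method.

Fresh sperm give stable rates without attachment when loaded much more densely, because mixing renews their oxygen between readings. Revise as follows.

1. Load about 8 × 10⁶ sperm per well, with three stored wells, three fresh wells and two blanks.
2. Cycle through two minutes of mixing, one of waiting and three of measuring.
3. Verify that oxygen rebounds each time, and average cycles three to six.
4. Mix and count each well after the run, and divide its rate by the sperm present in 2 µl.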